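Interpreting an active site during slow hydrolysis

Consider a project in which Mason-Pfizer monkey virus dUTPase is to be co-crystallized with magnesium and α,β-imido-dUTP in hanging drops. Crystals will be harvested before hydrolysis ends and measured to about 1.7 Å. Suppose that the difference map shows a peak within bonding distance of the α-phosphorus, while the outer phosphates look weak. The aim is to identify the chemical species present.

The interpretation depends chiefly on which product structure is used for comparison. A crystal soaked in dUMP is convenient, but its ligand leaves the extra peak empty and so makes product seem an impossible explanation. Analogue co-crystals that have reacted to completion hold dUMP with one oxygen on the line of attack, and this oxygen fills the peak. Relative to that pose, the soaked phosphate is rotated and displaced by roughly 1.5 Å.

Prepare and use the reference as follows.

1. Grow additional co-crystals exactly as for the partly reacted sample. Do not substitute natural dUTP, since mixing it with enzyme before crystallization gives the soaked pose.
2. Age them until the reaction is complete, which takes over 4 days. Conversion in solution can be followed with a drop assay or phosphorus-31 NMR.
3. Collect diffraction data and calculate omit maps. Both the β- and γ-phosphates must have vanished. Crystals in excess analogue can retain substrate after long incubation, so reject any that do.
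4. Superpose the aged structure on the partly reacted one, and confirm that a product oxygen occupies the peak.
5. Estimate the substrate occupancy q from the leaving group in the partly reacted crystal.
6. Refine substrate at q together with the aged product at 1 − q. A leaving-group occupancy of 0.65, for example, implies 0.35 product.

The aged pose may preserve the geometry left by inversion at phosphorus, or it may be set by conditions in the old drop. Its origin is unsettled, and it does not prove an intermediate.

A pentacovalent model fits the extra peak about as well as the mixture, so judge the two by the rest of the ligand. When the leaving group is weaker than the α-phosphate and the two components account for the density, report a mixture of substrate and product.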